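Co-purification is meant to reveal whether two proteins associate. I read that the bacterial shell proteins CcmK3 and CcmK4 look like poor partners when both are tagged at the C-terminus. Cleavage of tagged CcmK4 probably contributes, and moving its tag improves the signal.

Something similar affects light-driven ion pumps tested in frog eggs. A tag directly on the tail can abolish the current, possibly by obstructing the pump or its delivery to the surface. In both, a routine label makes a capable protein look incapable.

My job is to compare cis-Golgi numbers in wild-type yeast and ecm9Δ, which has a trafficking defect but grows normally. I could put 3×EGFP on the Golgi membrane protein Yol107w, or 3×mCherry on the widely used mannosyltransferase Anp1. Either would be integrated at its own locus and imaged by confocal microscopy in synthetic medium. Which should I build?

One option burdens a protein whose work the cell may badly need, and extra bulk can cut into that work. Anp1 would be my pump or CcmK4, with the deletion probably removing the margin that lets wild-type cells cope. I might get no strain.

Those other proteins can be rescued by redesigning the fusion. That would leave me with a difficulty the analogies don't predict: ecm9Δ has less Anp1 in its Golgi, so I could undercount cisternae with any tag.

I choose Yol107w, since it is outside the mannosylation machinery and has been tagged in this very mutant. Anp1 and Mnn9 are both unreliable there, however healthy the cultures look. I will keep the green tag, as a red version is unvalidated, confirm the compartment against Anp1 in wild-type cells, and compare total and punctate fluorescence before trusting any counts.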